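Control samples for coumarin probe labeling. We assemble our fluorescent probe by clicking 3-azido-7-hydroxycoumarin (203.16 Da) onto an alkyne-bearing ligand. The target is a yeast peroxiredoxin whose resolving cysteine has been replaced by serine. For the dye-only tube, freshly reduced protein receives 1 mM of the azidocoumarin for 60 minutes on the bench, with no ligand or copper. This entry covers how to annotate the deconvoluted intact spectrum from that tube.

The usual practice is to annotate only the parent mass, since no click reaction can occur. That overlooks the peroxidatic thiol, which can attack a millimolar aryl-type azide directly during this incubation.

1. Mark any surviving reduced protein as 0 Da. It may not be the largest signal.
2. Look for the sulfenamide at 203.16 − 28.01 = +175.15 Da. Nitrogen leaves as it forms, so an adduct that keeps the azide is not expected.
3. Search below the parent for sulfur loss at −32.06 Da. Read the shift carefully, since dehydroalanine lies at −34.08 Da.
4. Compare with vehicle-treated and thiol-blocked protein, both of which should lack the two products.
5. Lower the source energy. Signal moving from −32 to +175 suggests that the adduct breaks down in the instrument.
6. Record a time course. These assignments rest on a single protein and azide pairing and do not predict abundance.
7. Repeat the dye-only tube with the corresponding aminocoumarin. The finished triazole probe has no azide, so its control should have none either.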